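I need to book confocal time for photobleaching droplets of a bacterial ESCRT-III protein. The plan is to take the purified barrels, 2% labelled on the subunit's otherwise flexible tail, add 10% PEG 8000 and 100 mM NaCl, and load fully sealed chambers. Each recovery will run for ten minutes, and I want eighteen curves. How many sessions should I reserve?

Drying during long recordings is the usual concern, but the chambers are sealed.

What the schedule takes for granted is that a preformed oligomer will behave like its parts. Oligomers can hold flexible regions rigid, which is probably why crowding may produce clumps where loose subunits would make a liquid. Starting from barrels, I'd spend the booking bleaching aggregates, and might take flat curves to mean that the protein can only form solids.

I'll reserve one short pilot instead. The barrels go into 4 M urea before any PEG or salt, and the final mixture keeps 3 M, enough to dissociate them while sparing the core. I'll verify that by light scattering and circular dichroism. Next to it goes an assembly-defective mutant without urea, to check that droplets don't depend on denaturation. Once I've seen spheres, I'll book a half day for each sample, since eighteen curves take three hours, and measure how fluid they really are.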